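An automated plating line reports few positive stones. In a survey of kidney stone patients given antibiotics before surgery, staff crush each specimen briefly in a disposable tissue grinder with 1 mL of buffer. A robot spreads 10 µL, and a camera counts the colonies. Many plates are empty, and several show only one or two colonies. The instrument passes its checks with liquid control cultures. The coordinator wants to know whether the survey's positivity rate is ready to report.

Examine the crushing step before reporting. Liquid controls test dispensing, growth and counting, but they cannot show whether organisms escape from a stone. The robot still samples only 1% of the suspension, so its limit is 100 colony-forming units per mL. Plates with one or two colonies show that specimens are sitting at that limit, where cells retained in coarse debris can turn a positive into a negative.

Transfer weighed reserve fragments to reinforced tubes containing metal beads and 1 mL of sterile buffer. Bead-beat once, starting at 15 seconds and roughly 8,000 rpm, and use the shortest run that yields a slurry. This appears to liberate more organisms than it destroys. Ensure that the software flags single colonies for identification, and check them against processing blanks and urine cultures.

The size of the improvement is uncertain. Measure it on randomized, mass-matched portions from stones chosen regardless of their first result, using the exact McNemar test. Until then, treat the existing rate as a possible underestimate.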